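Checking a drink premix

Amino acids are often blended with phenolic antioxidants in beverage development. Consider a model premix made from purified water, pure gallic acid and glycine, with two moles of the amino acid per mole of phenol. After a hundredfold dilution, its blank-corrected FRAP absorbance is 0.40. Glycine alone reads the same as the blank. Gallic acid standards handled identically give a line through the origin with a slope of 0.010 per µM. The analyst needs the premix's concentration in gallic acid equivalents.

An additive that gives almost no colour alone can still double a phenol's FRAP response if it is a small thiol, such as cysteine or glutathione. Such samples need the thiol masked before their phenolics are measured. Glycine has no thiol group, however, and nothing else in this premix supplies one, so ordinary calibration applies.

Divide absorbance by slope to obtain 0.40/0.010 = 40 µM in the diluted sample. Provided this lies within the range of the standards, multiply by 100 and report 4.0 mM gallic acid equivalents.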